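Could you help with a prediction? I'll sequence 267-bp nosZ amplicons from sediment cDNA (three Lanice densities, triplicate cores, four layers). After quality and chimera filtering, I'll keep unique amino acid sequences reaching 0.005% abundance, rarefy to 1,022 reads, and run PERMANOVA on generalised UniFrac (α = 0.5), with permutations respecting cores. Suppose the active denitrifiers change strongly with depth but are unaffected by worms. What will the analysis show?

You should see a significant depth effect that accounts for a substantial share of the variation, with no significant effect of Lanice density or density-by-depth interaction, apart from the usual chance of a false positive. In an ordination, samples should group by layer, with the three densities intermingled.

Rarefying to 1,022 reads does lose rare variants, but that would hide the pattern only if the change were confined to them. A strong shift among active denitrifiers will involve common sequences, and a variant at 1% still yields about ten reads. Generalised UniFrac at α = 0.5 responds well to changes in both abundant and moderately abundant lineages. Translating to amino acids merges synonymous variants, while leaving ample variation across roughly 89 residues to distinguish nosZ lineages.

Your permutation scheme also fits the design. Shuffling layers within cores tests depth, with all nine cores contributing, while shuffling whole cores tests density without treating 36 slices as independent replicates.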